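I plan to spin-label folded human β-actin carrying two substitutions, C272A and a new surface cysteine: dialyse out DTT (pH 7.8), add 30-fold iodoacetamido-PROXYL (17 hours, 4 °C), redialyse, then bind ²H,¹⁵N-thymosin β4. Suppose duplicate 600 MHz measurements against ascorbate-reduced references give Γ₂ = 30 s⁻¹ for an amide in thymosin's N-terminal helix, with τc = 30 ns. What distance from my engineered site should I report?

Let's start with the conversion. At 600 MHz and 30 ns, the frequency-dependent term is negligible, so r⁶ ≈ 4Kτc/Γ₂. With K = 1.23 × 10⁻³² cm⁶ s⁻², we get about 19 Å, assuming full binding and one label.

How could that be wrong despite good duplicates? Ascorbate reduces every nitroxide, so our reference cannot tell us where the labels sit. Buried cysteines and lysines should react comparatively little, but β-actin has two exposed cysteines, and C272A leaves Cys374, its classic iodoacetamide labelling site. After 17 hours with 30-fold reagent, we should expect it to be extensively labelled.

Is it close enough to matter? Cys374 lies beside the cleft between subdomains 1 and 3, where thymosin's N-terminal helix binds. The rates add, so a second label about 21.5 Å from our amide would supply half the signal, and one at 19 Å essentially all of it. Both are plausible.

We therefore shouldn't report a distance from the engineered site. The apparent 19 Å is at best a lower bound, given full labelling and binding. We should repeat in a C272A/C374A background, confirm single labelling by mass spectrometry, and check that this background without the new cysteine gives negligible Γ₂ after identical treatment.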